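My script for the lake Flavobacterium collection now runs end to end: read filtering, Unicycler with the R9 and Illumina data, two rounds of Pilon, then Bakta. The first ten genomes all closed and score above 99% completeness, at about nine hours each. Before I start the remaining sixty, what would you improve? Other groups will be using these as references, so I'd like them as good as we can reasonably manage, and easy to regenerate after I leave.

The main thing I would change is to assemble from the long reads first, add Medaka and replace Pilon. Unicycler builds on a short-read graph and can retain errors in repeats, while Pilon sometimes introduces its own. Closure and 99% completeness reveal neither problem.

- Use Autocycler where long-read depth is about 50x or more, since a consensus of assemblies removes most structural errors. Flye alone is a good faster choice. Keep Unicycler for samples below about 25x.
- Add Plassembler to recover small plasmids, and Dnaapler for consistent starting positions.
- Polish once with Medaka using the matching R9 model, then with one to four rounds of NextPolish, or Polypolish and Pypolca with --careful. Given good coverage from both platforms, include Medaka even on Unicycler assemblies. It can add thousands of errors, so never stop there, but these are mostly homopolymer indels that short reads readily remove. You can end with fewer errors than from short-read polishing alone, probably because long reads repair the repeats.
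- Confirm read pairing with Mash before polishing. Afterwards, flag short-read mapping below about 98%, unusually many corrections for the batch, coverage gaps, clusters of clipped long reads and excess pseudogenes.

Try this on two or three finished isolates first. Medaka's benefit may differ in Flavobacterium, so also repolish their Unicycler assemblies with and without it. Compare the final assemblies with dnadiff and inspect disagreements in IGV using both read sets. If the assemblers give essentially identical results, keeping Unicycler with the new polishing is reasonable. Either way, put all seventy through the same final workflow.

For regeneration, move the script into Snakemake or Nextflow, which also lets you run isolates in parallel and resume failures. Use versioned containers and one sample sheet with file checksums, and record seeds, basecaller models, the Bakta database version and any manual edits. Hybracter already packages much of the Flye route in Snakemake and would leave your successor less to maintain.

Deposit reads and assemblies under one BioProject, linked to freezer stock identifiers, archive the raw nanopore signal, and put a tagged workflow release on Zenodo. Then have a colleague rebuild one genome from the README while you are still there to help.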